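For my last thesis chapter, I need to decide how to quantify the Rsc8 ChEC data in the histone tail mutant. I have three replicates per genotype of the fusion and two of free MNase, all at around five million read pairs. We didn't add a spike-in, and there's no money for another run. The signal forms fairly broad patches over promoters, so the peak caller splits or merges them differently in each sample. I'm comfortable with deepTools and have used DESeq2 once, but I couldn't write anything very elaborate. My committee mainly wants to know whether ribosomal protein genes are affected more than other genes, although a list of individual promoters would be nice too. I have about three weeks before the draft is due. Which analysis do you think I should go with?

I'd use fixed promoter windows and DESeq2. That removes the peak calling problem, answers both questions, and suits your depth.

- Define one window per gene, from 400 bp upstream to 100 bp downstream of the TSS, and count with multiBamSummary in BED-file mode using --outRawCounts.
- Keep promoters enriched over free MNase, say 1.5-fold after depth normalization, averaging across all six fusion samples. Don't subtract the control.
- Run DESeq2 on those six samples. Promoters with adjusted p below 0.05 are your list.
- Plot unshrunken log2 fold changes for ribosomal protein genes against the rest, reporting the median difference and a Wilcoxon test. Repeat against promoters with similar baseMean, so signal strength can't explain the result.
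- Add plotProfile curves for both groups, showing each replicate.

Without a spike-in, you can't measure a uniform genome-wide change, so write that ribosomal protein promoters lose or gain signal relative to other promoters. That is the comparison your committee wants anyway.

Tail mutants can also alter accessibility and free MNase expression, so dividing each genotype by its own control could create false differences. Gene ends can serve as a reference for factors that don't bind there, but RSC may. Instead, if your free MNase covers both genotypes, check separately whether it shows the same shift. If it does, don't attribute that shift to binding. If it doesn't cover both, state that limitation. Allow about a week, leaving two for writing.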